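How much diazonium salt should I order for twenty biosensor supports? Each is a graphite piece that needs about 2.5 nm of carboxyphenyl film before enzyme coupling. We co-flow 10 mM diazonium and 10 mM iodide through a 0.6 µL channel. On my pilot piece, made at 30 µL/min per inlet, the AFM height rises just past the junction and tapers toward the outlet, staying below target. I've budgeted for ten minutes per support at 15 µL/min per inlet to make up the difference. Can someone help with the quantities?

That taper toward the outlet matters for your order. It is consistent with iodine, a byproduct of radical generation, accumulating downstream and removing the aryl radicals. Halving the flow would raise residence time (volume divided by both flows together) from 0.6 to 1.2 seconds and could give you twenty monolayers.

Settle the recipe before buying. Thickness tends to be greatest at moderate flow, with roughly 0.2 seconds a reasonable first try. For you that is 90 µL/min per inlet. The figure has little evidence behind it and a taper doesn't prove the mechanism, so compare 30, 90 and 270 using identical run times and the same AFM location. At whichever performs best, increase the duration until you reach 2.5 nm, which may take an hour or two.

The amount needed is then concentration × diazonium inlet flow × time × number of supports. If you settle on 90 µL/min for 90 minutes, that is 162 mL of solution, or 1.62 mmol. Multiply by your salt's molar mass and add some for trials. Your current budget covers only 0.03 mmol.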